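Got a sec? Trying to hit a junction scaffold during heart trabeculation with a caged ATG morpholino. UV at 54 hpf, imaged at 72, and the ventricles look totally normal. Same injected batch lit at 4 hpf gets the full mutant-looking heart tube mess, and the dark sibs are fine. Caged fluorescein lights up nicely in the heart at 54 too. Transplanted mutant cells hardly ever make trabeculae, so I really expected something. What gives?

Most likely the protein made before 54 hpf is still there when trabeculation starts, around 60. An ATG morpholino only stops new translation, so uncaging can need nearly a day's lead. Your 4 hpf control blocks it before that pool builds up.

- Try uncaging around 36 hpf, after the tube forms. Your scaffold's turnover is uncertain, so also try 30, 42 and 48, keeping dark sibs. Stain lit and dark hearts at 60 hpf, and score protein and trabeculae at 72 and 96. Choose the latest time giving a clear phenotype with normal chambers and cardiomyocyte numbers.
- If protein persists even with earlier light, the morpholino may be too dilute or poorly uncaged by then, which fluorescein won't reveal. Fall back on myocardial CRISPR or a degron.
- If protein is gone by 60 hpf but trabeculae form, mutant cells may only lose out beside wild-type neighbours. Test that by transplanting caged morphant cells into wild-type hosts.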